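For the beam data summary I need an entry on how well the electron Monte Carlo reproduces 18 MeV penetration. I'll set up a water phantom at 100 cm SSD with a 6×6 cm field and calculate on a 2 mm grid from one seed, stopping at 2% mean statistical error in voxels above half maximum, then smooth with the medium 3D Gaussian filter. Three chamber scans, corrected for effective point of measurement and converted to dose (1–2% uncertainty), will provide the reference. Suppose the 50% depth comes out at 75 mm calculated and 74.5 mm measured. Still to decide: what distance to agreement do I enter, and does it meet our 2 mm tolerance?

The calculation uses one seed and stops at 2% statistical error, so another seed would give a slightly different curve. Whether that could move the 50% depth enough to matter depends on the gradient there. An 18 MeV beam falls by roughly 2–3% of maximum dose per millimetre around R50, so even a fluctuation of a full 2% of maximum moves the crossing by only about 0.7–1 mm. Smoothing averages neighbouring voxels and should reduce that to a few tenths of a millimetre, while barely shifting the crossing itself, because the falloff is nearly straight there.

To fail, the calculated depth would have to move more than 1.5 mm deeper or 2.5 mm shallower. That is several times the expected scatter between seeds, so one run is enough for this entry. The chamber's 1–2% uncertainty in local dose corresponds to less than about half a millimetre, and interpolation on the 2 mm grid is adequate on this slope.

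The distance to agreement is 75.0 − 74.5 = 0.5 mm, and the entry would read:

"For 18 MeV electrons in water (6×6 cm field, 100 cm SSD), R50 is 75.0 mm calculated (2 mm grid, 2% statistical error, medium 3D Gaussian smoothing) and 74.5 mm measured (three chamber scans). The distance to agreement is 0.5 mm, which meets the 2 mm tolerance."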